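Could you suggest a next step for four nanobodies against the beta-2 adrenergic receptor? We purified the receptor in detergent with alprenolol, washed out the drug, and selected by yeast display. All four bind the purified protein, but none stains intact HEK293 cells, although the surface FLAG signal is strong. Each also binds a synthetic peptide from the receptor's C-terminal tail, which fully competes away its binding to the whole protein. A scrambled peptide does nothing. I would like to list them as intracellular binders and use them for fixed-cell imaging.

Most people would begin by fixing and permeabilizing the cells, and that is the right move here.

A blank stain on intact cells can mislead when the epitope is unknown. Some nanobodies selected in detergent recognize the outer pocket only while it holds a drug, often the one from purification, so unmapped clones need restaining with ligands. Your peptide competition has already located these epitopes. The C-terminal tail is cytoplasmic, and alprenolol cannot make it accessible from outside. You can go ahead without a ligand panel.

1. Fix receptor-expressing and receptor-negative cells with paraformaldehyde.
2. Permeabilize half of each sample with saponin, and keep saponin in those samples' staining and wash buffers.
3. Titrate each nanobody, and costain for FLAG.
4. Look for signal that requires both receptor expression and permeabilization, and that overlaps the tag.

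List all four as intracellular tail binders, and choose the cleanest for imaging. If one stains poorly, try gentler fixation, because crosslinking can mask an epitope.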